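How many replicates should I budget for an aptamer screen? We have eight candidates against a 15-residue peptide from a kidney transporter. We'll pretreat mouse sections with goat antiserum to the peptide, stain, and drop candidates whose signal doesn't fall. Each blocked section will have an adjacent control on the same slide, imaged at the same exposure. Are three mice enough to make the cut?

**Best answer:** Slide-to-slide variation is the usual concern, but your paired sections take care of that.

Look instead at the rejection rule, which assumes that two things recognising one target must compete. They needn't if they attach at separate places, and repeating the measurement will only reproduce their coexistence more precisely.

Fifteen residues can accommodate two epitopes. Your goat's antibodies may cluster on the more immunogenic one, leaving the other available to an aptamer. That candidate would fail your screen in three mice or thirty, despite binding the transporter.

Persistent staining alone doesn't show off-target binding, so budget for two follow-ups before buying more animals. First, load protein G beads with the antiserum, incubate with or without 3 µM peptide, and wash three times. Add 1 µM aptamer for an hour, wash, elute with 0.15 M NaOH, neutralise, and run replicate qPCRs. Peptide-dependent recovery supports an uncovered epitope, provided a candidate that was blocked in tissue stays near background.

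Second, reserve sections for staining with 250 nM aptamer premixed with a 50-fold excess of soluble recombinant target. Its signal should drop while an unrelated aptamer's holds. Make your cut after those results are in.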